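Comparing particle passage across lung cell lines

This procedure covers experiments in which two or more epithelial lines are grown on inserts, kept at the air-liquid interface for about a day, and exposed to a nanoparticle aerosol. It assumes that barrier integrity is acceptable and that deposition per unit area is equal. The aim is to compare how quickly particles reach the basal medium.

1. Just before exposure, pipette the surface liquid from unrinsed spares, because lines can differ severalfold.
2. Calculate depth (µm) as 10 × volume (µL) / area (cm²), imaging confocally below about 10 µm. Add the nebulized depth, since the total sets concentration and travel distance.
3. Assay apical rinses, cells and basal medium separately, early and late, because particles lingering in deep liquid may mimic slow epithelial transport.
4. Before attributing a lag to cells, equalize depths, recheck integrity and repeat, since depth's role remains unproven.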